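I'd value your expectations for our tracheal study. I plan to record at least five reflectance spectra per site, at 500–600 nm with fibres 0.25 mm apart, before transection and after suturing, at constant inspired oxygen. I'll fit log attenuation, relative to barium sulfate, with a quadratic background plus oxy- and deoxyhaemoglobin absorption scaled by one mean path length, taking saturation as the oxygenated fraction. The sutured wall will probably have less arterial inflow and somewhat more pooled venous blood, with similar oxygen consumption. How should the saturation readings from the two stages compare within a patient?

The reading is a blood-volume-weighted saturation of the small vessels near the probe, so it follows the balance between oxygen delivery and consumption. At constant consumption, the arteriovenous difference varies inversely with flow. As a rough illustration, with arterial blood at 98% and venous blood at 80%, a one-third fall in flow lowers venous saturation to 71%. If pooling also raises the venous share from 70% to 80%, the mixed reading falls from about 85% to 76%. Both changes act in the same direction.

The main question is whether extra blood could distort the fit, since a single mean path length ignores the shortening of paths at strongly absorbed wavelengths. Whole blood absorbs at roughly 25 per mm near the haemoglobin peaks, so tissue containing 1–3% blood absorbs at about 0.25–0.75 per mm. Fibres 0.25 mm apart give paths of roughly 0.5–1 mm, and hence attenuation by blood of about 0.1–0.8 natural log units. Plenty of light remains, and the bands are only modestly compressed.

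Additional blood mainly increases both fitted haemoglobin amplitudes, and their common scale cancels in the oxygenated fraction. Saturation comes from the shape, with two peaks near 542 and 577 nm against one near 555 nm, while the quadratic absorbs smooth scattering changes. Flattening of the bands, including that caused by dilated vessels, might shift the estimate by a few points, but only the change in that bias between stages matters. With moderate pooling, this is unlikely to cancel a physiological fall of around ten points.

Saturation should therefore read lower after suturing than before transection within a patient, probably alongside a larger total haemoglobin signal. The fall should reflect real deoxygenation of the wall's blood, with its size depending on how much inflow is lost and being greatest at the most poorly perfused sites.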